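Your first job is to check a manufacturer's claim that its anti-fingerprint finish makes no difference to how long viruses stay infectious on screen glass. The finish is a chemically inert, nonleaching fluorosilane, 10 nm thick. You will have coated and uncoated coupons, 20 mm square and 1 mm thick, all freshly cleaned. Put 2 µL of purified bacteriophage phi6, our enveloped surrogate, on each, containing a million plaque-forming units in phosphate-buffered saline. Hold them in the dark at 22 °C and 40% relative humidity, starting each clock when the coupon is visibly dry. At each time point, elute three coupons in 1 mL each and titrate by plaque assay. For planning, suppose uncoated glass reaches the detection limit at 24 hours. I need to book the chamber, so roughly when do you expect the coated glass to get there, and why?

An inert, nonleaching finish has no obvious chemical route to killing phi6, and 10 nm will not change the coupon's temperature. That suggests 24 hours for both, provided the virus ends up in the same surroundings on each. But freshly cleaned glass wets readily, while a fluorosilane makes water bead. Assuming typical contact angles of 10 and 110 degrees, your 2 µL will spread to about 5 mm across on bare glass and only about 1.6 mm on the coating, roughly a tenth of the area.

The bead will dry more slowly. Starting the clock at visible dryness removes that delay, although longer exposure to concentrating brine could lower the starting titer. That would be a single initial loss, and it would have to be large to outweigh a changed decay rate over several logs. Recovery could also differ between surfaces, but 1 mL should readily dissolve either deposit, so I doubt that will dominate.

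What persists after the clock starts is the deposit itself. Typical PBS contains about 10 g/L of salts, so each drop leaves about 20 µg of solids, vastly more than the mass of the virus. On bare glass, that should form a thin, scattered residue, leaving many virions exposed to air or glass. On the coating, it should form a compact mound, smaller still if the drop retreats as it dries. Virions within that mound may be sheltered from the interfaces that damage envelopes. Trapped brine could instead harm them, and purified phage has little protein to protect it. However, 40% humidity is below the point at which sodium chloride usually crystallizes, so I favor shelter over prolonged brine damage.

I therefore expect the coated glass to reach the limit later, at roughly 48 hours, because of how the drop dries on it. I am only moderately confident of the direction, and the factor of two is a planning guess. Book 72 hours with sampling throughout, and titrate both surfaces at the moment of dryness so that initial losses are not mistaken for a different decay rate.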